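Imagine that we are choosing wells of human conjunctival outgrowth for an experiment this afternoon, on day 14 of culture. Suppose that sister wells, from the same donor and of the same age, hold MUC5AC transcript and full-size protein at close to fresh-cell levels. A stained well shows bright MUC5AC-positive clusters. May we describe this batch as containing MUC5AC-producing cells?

Yes, we may. Some of you are hesitating, so let us recall when hesitation is deserved. Grow human bulbar explants on plastic in keratinocyte serum-free medium, and at two weeks you will see positive cells even though the message is beyond detection and very little full-size protein is left in the lysate. Someone who has only the picture can claim production that the culture has not kept up.

Now look at what we have besides the picture. Our sister wells contain about as much transcript and full-size protein as this donor's cells did at the outset. They are the right age, they come from the right person, and they are being compared with the right starting material. That is exactly the evidence a skeptic would ask us to fetch, and it agrees with the microscope.

We don't need to explain why this batch is doing well in order to describe it correctly. So we read the bright clusters in the ordinary way, record that the batch contains MUC5AC-producing cells, and run the experiment this afternoon.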